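A lung specialist would naturally assume that a reference pooled across ancestry groups lies between the separate references. In very old adults, it can predict larger lungs than any of them, making healthy people look impaired. The probable reason is that the ancestry mix changes with age, and the age curve absorbs that change.

In developing fly wings, patches of slow-growing cells cover less tissue in males than in females, although nobody knows why. A treated batch that happens to be rich in females can therefore seem rescued. In both cases, a change in who is measured can pass for a change in what is measured.

**Exercise.**

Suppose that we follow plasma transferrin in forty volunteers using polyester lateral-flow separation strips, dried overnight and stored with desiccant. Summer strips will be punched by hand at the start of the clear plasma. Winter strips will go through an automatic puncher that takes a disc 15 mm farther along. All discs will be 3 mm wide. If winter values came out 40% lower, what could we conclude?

**Solution.** We could not yet claim a seasonal fall. The sampled location changes along with the season, just as ancestry changes with age, or sex with treatment. Any difference between locations will be credited to winter.

On glass-fiber strips, the first 5 mm beyond the red cells can give nearly double the protein per area found farther on, where recovery declines gently. The cause is unknown, so for polyester this is only a suspicion, though such a gradient could explain the entire result.

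Settle it by analyzing consecutive 5 mm sections from triplicate strips of at least two donors, before any normalization. If the profile resembles that of glass fiber, discard the first band and extract 5 to 20 mm in both seasons. Normalize replicates from each collection to their mean total protein, and retain raw values for checking real seasonal changes.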